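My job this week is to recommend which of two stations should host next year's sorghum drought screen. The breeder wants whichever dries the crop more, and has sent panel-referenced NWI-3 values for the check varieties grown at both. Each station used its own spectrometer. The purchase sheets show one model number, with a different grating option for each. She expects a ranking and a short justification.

A 970 nm index can carry an offset from the optics that survives panel referencing, so these numbers could send the screen to the wetter station. Before ranking, I need both spectrometers reading identical canopies simultaneously, from well watered to parched. I will add the mean A-minus-B difference to station B's values, or use Deming regression if the difference varies with the index, and test the conversion on unused plots. I will choose a station only if the remaining gap exceeds the combined uncertainty. Failing that overlap, I will request leaf water potentials.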